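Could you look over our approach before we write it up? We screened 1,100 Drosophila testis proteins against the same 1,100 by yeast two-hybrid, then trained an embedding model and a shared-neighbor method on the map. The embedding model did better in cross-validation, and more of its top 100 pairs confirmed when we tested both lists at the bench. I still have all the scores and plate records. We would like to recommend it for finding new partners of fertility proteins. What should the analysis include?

Start by counting how many predictions and confirmations pair a protein with itself. Homodimers have a much higher base rate and confirm readily, so favoring them could explain both wins. Split your plate results into self-pairs and other pairs, and compare the models within each type using positives/(positives + negatives), with counts and confidence intervals. Next, repeat cross-validation with self-pairs removed from candidates and held-out positives, taking a fresh top 100 without training pairs. Recommend the embedding model only if its lead survives. If few of its tested pairs joined different proteins, assay the reranked list first.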